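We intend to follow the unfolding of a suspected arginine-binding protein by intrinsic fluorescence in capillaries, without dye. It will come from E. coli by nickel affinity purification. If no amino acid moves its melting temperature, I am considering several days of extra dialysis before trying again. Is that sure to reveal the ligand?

Dialyse four times with strong agitation, then repeat the same panel. No, success is not assured, but skipping this risks missing the true ligand. A tight binder can show nothing after ordinary purification, yet shift by about 10 °C afterwards. The evidence is thin, mainly one protein in dye-based assays, so treat it as a risk in capillaries. Host ligand or a contaminant may be responsible, so proceed even though excess ligand should stabilise loaded protein. Confirm shifts above about 2 °C by calorimetry. If none appear, leave the ligand unassigned and screen more widely.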